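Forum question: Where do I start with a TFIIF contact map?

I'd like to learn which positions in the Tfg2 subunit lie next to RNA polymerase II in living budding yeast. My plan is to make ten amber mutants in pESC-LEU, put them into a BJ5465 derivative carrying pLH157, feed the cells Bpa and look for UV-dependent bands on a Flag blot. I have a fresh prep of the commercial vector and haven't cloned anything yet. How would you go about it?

Best answer: Cut the HpaI–SfoI segment out of your vector before you make any mutants. As supplied, pESC-LEU carries a leucine tRNA gene beside LEU2 that greatly reduces Bpa incorporation at amber codons in yeast. That knowledge comes from hands-on use rather than a documented side-by-side test, but act on it. With the stock vector, a real contact could give a band too faint to see, and you would naturally blame the position, the Bpa or the synthetase while all ten plasmids shared the same fault.

Work in this order.

1. Find the tRNA3-Leu gene on your map. It starts 463 nucleotides upstream of the LEU2 start codon.
2. Digest with HpaI and SfoI, purify the backbone and religate it. Both ends are blunt, so they need no filling in. This inactivates the tRNA gene.
3. Convert the Flag tag to 3×Flag, and replace GAL1–10 with TFG2 and its native promoter.
4. Introduce each amber codon into that parent plasmid and sequence the constructs.
5. Transform them into your strain, keeping selection for pLH157 as well.
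6. To begin with, grow at 30°C in SD medium containing 0.5 mM Bpa to an A600 of about 1.0.
7. Wash the cells, resuspend them in ice-cold 2% glucose and split the suspension. Irradiate one half on ice at 365 nm for 15 minutes (54,000 J/m²).
8. Blot the two halves in adjacent lanes and look for slower-migrating bands that appear only after irradiation.

Why the deletion helps is unsettled. The extra tRNA might interfere with amber decoding, or the deletion might change LEU2 expression or plasmid copy number. Either way it helps in this vector, which supports cross-linking at many sites in different proteins once modified.

Set up the HpaI–SfoI digest first, and derive all ten Tfg2 mutants from the religated backbone.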